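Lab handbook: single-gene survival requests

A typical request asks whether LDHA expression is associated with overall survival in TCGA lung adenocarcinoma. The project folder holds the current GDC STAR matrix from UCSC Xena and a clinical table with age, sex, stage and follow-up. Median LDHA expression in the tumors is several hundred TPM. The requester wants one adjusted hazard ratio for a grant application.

1. Check the gene's abundance first, because it decides how much work is needed. Around 1 TPM or below, annotation and read assignment can reorder patients, and we would fit matching models to two separately processed quantifications. LDHA, at hundreds of TPM, has ample reads, so proceed with the current release alone.
2. Keep one primary tumor per patient and join the clinical table, so that normal tissue is excluded and nobody counts twice.
3. Skip any further log transformation, since Xena already supplies log2(TPM + 1).
4. Calculate z = (x − mean)/SD among the patients being analyzed. This gives an easily interpreted hazard ratio per standard deviation.
5. Fit a Cox model with z, age, sex and stage. Leave expression continuous, because splitting it discards information.
6. Check proportional hazards, which the model assumes, and stratify on stage if it fails that check.
7. Send the hazard ratio with its 95% confidence interval, the pipeline and the release, so that others can reproduce it.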